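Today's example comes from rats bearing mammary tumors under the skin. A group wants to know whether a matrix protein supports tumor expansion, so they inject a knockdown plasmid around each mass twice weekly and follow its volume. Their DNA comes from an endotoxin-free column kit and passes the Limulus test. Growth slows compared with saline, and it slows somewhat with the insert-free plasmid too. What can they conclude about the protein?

They cannot conclude much yet. You may be tempted to explain that control by its CpG content, but remember where the DNA came from. It was recovered from burst bacteria, and the Limulus test sees only some of what could come along and rouse the immune system. That matters even when your question has nothing to do with immunity.

So we change the purity while holding the sequence fixed. Take each plasmid at 0.8 mg/ml in TE containing 0.3 M sodium acetate, pH 5.2. Mix in 0.03 volumes of TE-equilibrated Triton X-114. Give it fifteen minutes on ice, then ten at 37°C, and the detergent separates out. Two minutes at 400 × g, at room temperature, leaves your DNA on top. Do that three times, precipitate with isopropanol, wash, and redissolve.

Now, the evidence is slim and comes from mice, so check it in your rats. Follow tumors given saline or equal doses of control plasmid before and after cleanup. If the slowing goes away, suspect a contaminant. Either way, assess your cleaned knockdown plasmid against the cleaned control.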